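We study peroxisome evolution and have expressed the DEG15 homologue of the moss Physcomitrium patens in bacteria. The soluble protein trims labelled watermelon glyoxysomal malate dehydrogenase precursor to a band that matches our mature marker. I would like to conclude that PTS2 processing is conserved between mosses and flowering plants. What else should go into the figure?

Your figure needs thiolase and glyoxysomal citrate synthase precursors. The malate dehydrogenase junction is so easily cut that a general protease could give your result. Incubate each added precursor with fresh moss enzyme at 30°C for three hours and overnight. Claim conserved processing only if both yield sharp, mature-sized bands absent with buffer or inactive enzyme.

Bacterially made DEG15 may fail even with 2 mM calcium and calmodulin, so a negative result would leave conservation unresolved. This advice rests on the watermelon enzyme, so check the assay with plant-derived dimer if available.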